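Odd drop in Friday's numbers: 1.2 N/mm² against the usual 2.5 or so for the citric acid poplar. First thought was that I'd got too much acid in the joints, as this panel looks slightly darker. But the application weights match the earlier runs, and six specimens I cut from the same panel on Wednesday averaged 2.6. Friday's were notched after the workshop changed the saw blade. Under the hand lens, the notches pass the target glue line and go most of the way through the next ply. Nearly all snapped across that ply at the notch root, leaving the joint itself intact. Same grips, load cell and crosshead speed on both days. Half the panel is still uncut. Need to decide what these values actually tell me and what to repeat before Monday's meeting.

Friday's values almost certainly reflect overcut notches. The specimens broke through the weakened ply before the joint failed, so 1.2 N/mm² isn't the bond's shear strength. At most, it shows that the joints survived that nominal stress. Wednesday's 2.6 from the same panel remains my best estimate, and together with the normal application weights it gives me no reason to blame the acid or the darker colour.

Only the cutting and testing need repeating.

1. I'll photograph Friday's notches and fractures beside Wednesday's, and measure the depths. All of Friday's results stay in the record, marked invalid for notch depth, including any that happened to fail at the joint.

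2. I'll reset the saw on an offcut from this panel, so each notch just severs the target glue line without cutting appreciably into the next ply. The new blade may differ in diameter, kerf or tooth shape, so I'll also check the distance between notches and look for pointed corners. A flat-top blade gives a cleaner root.

3. From the uncut half, I'll take ten to twelve specimens, away from the edges and with positions recorded, keeping some panel in reserve. I'll condition them as on Wednesday and inspect every notch before loading.

4. I'll use the same test settings and record actual shear area, failure location and wood failure percentage. If material allows, three deliberately overcut neighbours would test the explanation directly.

A mean near 2.5 with failures in the shear zone settles it. If properly notched specimens still snap across the ply, I'll check grip alignment and try a shorter overlap, reported separately. Only low values with failure in the joint would make me investigate uneven bonding across the panel.

On Monday I'll report 2.6 from six specimens, the repeat results if ready, and Friday's exclusion with a notch photograph. A test cut after every blade change goes into the method.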